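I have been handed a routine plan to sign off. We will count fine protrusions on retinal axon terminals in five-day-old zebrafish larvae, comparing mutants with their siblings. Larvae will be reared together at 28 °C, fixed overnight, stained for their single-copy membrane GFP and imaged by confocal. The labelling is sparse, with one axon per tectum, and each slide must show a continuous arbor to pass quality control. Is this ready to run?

Overlapping arbors would be the usual objection, but with one labelled axon per tectum I will know which cell owns each protrusion.

I am less comfortable that we judge preservation on thick structures and then collect our data from thin ones. A preparation can pass that sort of inspection after shedding its most fragile parts, since nothing marks the places where they used to be.

A continuous arbor therefore tells me little about its protrusions. If they fail to survive the overnight step, we will undercount, and might call the mutant normal when it is not. If one genotype loses more, we might report a defect that the living fish does not have.

I know of this in adult Drosophila s-LNv terminals, where fixation removes numerous bouton filopodia while the overall shape stays intact, probably because slender membrane is poorly stabilised. There the answer is to count in freshly dissected, unfixed brains. That does not establish a loss in fish, but it is enough for me to want a pilot before signing.

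I will image native GFP in a few anaesthetised larvae of each genotype, fix them immediately, put them through our protocol and find the same terminals again. Retention is the fixed count divided by the live count. These protrusions move, so I will also take two live stacks a few minutes apart to gauge ordinary turnover. Reporter and temperature stay constant, as either may influence remodelling. If retention is near one in both genotypes, the plan can run. If it is not, we will count protrusions live and keep fixed larvae for gross arbor shape.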